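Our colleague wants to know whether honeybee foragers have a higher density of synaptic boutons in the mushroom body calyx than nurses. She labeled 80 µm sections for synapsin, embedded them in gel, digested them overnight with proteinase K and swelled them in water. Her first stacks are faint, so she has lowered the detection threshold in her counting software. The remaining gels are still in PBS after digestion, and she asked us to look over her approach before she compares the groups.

The density comparison needs brighter boutons. A lower threshold admits noise while still missing weak structures, so a difference in staining could pass for a difference between nurses and foragers. Gelation and digestion remove fluorescence, and a 3.3-fold expansion dilutes the remainder about 36-fold.

She should stain the remaining gels again before expanding them, because digestion can leave material for antibodies to bind. After thorough PBS washes, she should repeat anti-synapsin at its original concentration and duration, typically 1:50 for two days at 4 °C. She should then wash, apply secondary at 1:250 for two days at 4 °C, wash again and expand. The benefit has only been described qualitatively, so she should check it against a once-stained gel from the same brain, with a control never exposed to primary.

Both groups need identical treatment and even labeling across the counted depth. For each specimen, she should calculate the expansion factor E as mean expanded over mean unexpanded nuclear diameter. Multiplying boutons per gel volume by E³ then gives density in the original tissue.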